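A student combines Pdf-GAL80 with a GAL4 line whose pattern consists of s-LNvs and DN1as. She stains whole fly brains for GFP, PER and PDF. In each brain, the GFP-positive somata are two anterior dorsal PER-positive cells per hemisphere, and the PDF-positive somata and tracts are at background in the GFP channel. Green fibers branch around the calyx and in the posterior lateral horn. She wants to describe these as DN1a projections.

Question 1. The PDF-positive cells are at background for GFP in the very brains she will trace. Why does that matter?

Answer: It shows directly that the s-LNvs are silenced. Fibers get misassigned when silencing is merely predicted from gene expression, because GAL80 can fail in a whole group that expresses its namesake gene. A parent-driver type therefore remains a candidate until counterstaining shows that it lacks the reporter. Her s-LNvs meet that condition.

Question 2. Must she subtract other arbors before assigning the green fibers?

Answer: No. The parent line contains two types, and one is unlabeled. The only green somata match DN1as in number, position and PER staining. Had the s-LNvs remained green, she would have needed to trace them first and confirm the remainder with a cleaner driver. Here there is nothing to exclude.

Question 3. How should she proceed?

Answer: She should trace the GFP fibers from the somata in the ordinary way and report them as DN1a projections, showing the counterstains alongside the reconstruction.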